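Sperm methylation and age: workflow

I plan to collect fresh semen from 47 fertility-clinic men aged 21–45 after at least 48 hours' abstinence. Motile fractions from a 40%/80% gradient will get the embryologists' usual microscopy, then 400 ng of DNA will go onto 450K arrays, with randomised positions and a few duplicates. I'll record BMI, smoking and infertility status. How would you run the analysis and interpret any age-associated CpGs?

Let's ask what else differs between our older and younger men. One candidate is leftover somatic cells, each carrying twice a sperm's DNA. If we had one per hundred sperm, a site methylated only in somatic cells would rise by about two percentage points. To mimic ageing, though, contamination must track age. After a gradient and microscopy we expect very little, with no strong reason for an age trend, so it should mostly add slight noise. We can confirm this on the arrays: maternally methylated imprinted regions should read near background, and paternally methylated H19 should read high.

BMI, smoking and infertility could also track age, but we have recorded them. Randomisation keeps chip effects from systematically doing so.

So we can proceed as planned. We check conversion, duplicates and imprinted loci, normalise, and drop failed, cross-reactive and SNP-affected probes. We regress M-values on continuous age with those covariates and chip, control the false discovery rate, and report beta change per decade, favouring regions where neighbouring CpGs agree. We read hits as probably real, modest age associations in the motile sperm of clinic patients. They need independent replication, and do not by themselves show change within a man or effects on offspring.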